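If fluorescence from frozen and thawed cereal leaves fails to predict winter survival, it is easy to dismiss the technique. But freshly hardened leaves are poor predictors, while undamaged late-winter ones do better, perhaps because their membranes must first experience natural frosts.

Likewise, poor survival of protein-producing yeast at near-zero growth may be blamed on the strain. A prolonged preceding spell in slow continuous culture can be responsible, though no one knows how. Both disappointments trace to the material's past.

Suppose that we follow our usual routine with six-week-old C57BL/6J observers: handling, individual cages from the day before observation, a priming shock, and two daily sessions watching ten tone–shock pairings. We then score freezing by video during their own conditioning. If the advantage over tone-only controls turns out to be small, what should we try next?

Look at how the subjects spend the time leading up to the measurement. Its effects can survive even the most carefully repeated test.

| Case | Earlier condition | Later outcome | Hasty verdict |
|---|---|---|---|
| Cereals | Too little frost | Poor prediction | Bad assay |
| Yeast | Long hold | Lower survival | Bad strain |
| Observers | Living alone | Less freezing | Watching barely helps |

The remedies differ: leaves need a longer wait and yeast a shorter one, whereas for mice the issue is who shares it.

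Try group housing next. People isolate observers to boost social motivation, but in C57BL/6J mice, doing so from 24 hours before observation impairs subsequent fear acquisition. This is unexplained and rests on little evidence. Keep fresh observers and controls in stable groups of about four for two to four weeks, including the night between sessions, with only about 15 minutes alone before conditioning. If isolation was limiting the advantage, it should widen.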